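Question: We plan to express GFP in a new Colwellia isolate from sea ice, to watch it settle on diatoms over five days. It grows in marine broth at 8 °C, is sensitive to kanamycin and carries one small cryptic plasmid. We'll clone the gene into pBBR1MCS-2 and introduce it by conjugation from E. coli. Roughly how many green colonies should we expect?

Best answer: No number is safe, because you are extending a vector's reputation to a host in which it has no history. "Broad host range" summarises the organisms where a plasmid has worked. Each new one must still supply replication machinery that cooperates with it, or the plasmid arrives and is never passed on.

Your Colwellia might give plenty of colonies, or none even with excellent transfer, and you could then wrongly abandon it as impossible to conjugate. In Psychrobacter, another cold-adapted genus, pBBR1MCS-2 can fail to establish, and adding a replication module from a native plasmid can rescue it, so replication is probably the obstacle. Reports conflict even there, with at least one strain accepting the plain vector. For Colwellia, this is only a suspicion to check.

Hold off on the GFP cloning. Find or build a mobilizable shuttle carrying a Colwellia plasmid's replication gene, promoter and origin, avoiding close relatives of your resident plasmid, which may be incompatible. Mate it in empty, alongside plain pBBR1MCS-2. If only the shuttle gives colonies, suspect replication. Commit to a backbone once you can recover it intact and have measured its retention over five days without antibiotic.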